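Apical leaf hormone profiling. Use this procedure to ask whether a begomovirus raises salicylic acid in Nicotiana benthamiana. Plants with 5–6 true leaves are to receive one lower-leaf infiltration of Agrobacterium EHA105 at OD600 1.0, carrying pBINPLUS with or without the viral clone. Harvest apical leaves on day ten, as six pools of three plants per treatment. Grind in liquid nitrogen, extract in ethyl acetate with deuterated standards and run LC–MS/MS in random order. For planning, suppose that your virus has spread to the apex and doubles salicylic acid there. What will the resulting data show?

If I imagine this giving a wrong answer despite tidy controls, my first suspect is the Agrobacterium, which can provoke plant defences by itself. But both groups receive the same strain, density and vector backbone, so that response is shared. It could still compress the ratio by raising the baseline: an added background equal to the resting level would turn a twofold difference into 1.5-fold. That would require a strong, lasting systemic response. The bacteria and most of their effects stay in the infiltrated lower leaf, and I am sampling the apex ten days later, so I expect any contribution there to be small.

I next wonder about losses during extraction, since salicylic acid partitions according to pH and can be lost on drying. A deuterated salicylic acid standard added at extraction follows those losses and corrects for ion suppression too. It cannot account for the glucoside, which this method does not measure as salicylic acid. Conjugation would hide the response only if nearly all the extra hormone were stored that way, whereas free and conjugated forms commonly rise together during infection. I would simply report the measurement as free salicylic acid.

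I therefore expect the infected apical pools to contain about twice as much salicylic acid per gram as the empty-vector pools. Six pools per treatment should resolve that with ordinary biological scatter, and I would read it as an increase caused by viral infection.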